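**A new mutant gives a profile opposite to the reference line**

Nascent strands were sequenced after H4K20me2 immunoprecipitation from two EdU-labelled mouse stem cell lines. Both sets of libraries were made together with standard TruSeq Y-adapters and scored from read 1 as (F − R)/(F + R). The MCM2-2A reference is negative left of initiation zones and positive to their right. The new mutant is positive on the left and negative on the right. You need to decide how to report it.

Report that parental histones favour the lagging strand in the new mutant, and keep (F − R)/(F + R).

A score needs negating when the counted read represents the complement of the nascent strand, as is reported for IDT xGen UDI-UMI adapters. Your libraries used standard Y-adapters, for which read 1 is expected to match that strand. The MCM2-2A reference confirms this by showing its established leading-strand bias the right way round. Both lines went through the same workflow, so the opposite profile can be read at face value.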